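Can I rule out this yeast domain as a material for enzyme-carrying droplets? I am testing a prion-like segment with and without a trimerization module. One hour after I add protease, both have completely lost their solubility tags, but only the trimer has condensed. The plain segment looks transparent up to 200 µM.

This pattern can arise because tag removal is fast while weakly sticky chains are slow to start droplets. They may look transparent for 10–12 hours and then condense, so your segment's threshold could still be under 200 µM.

Before rejecting it, set up both dilution series again, seal them as soon as the protease is in, and keep the temperature fixed. Score them side by side after 12 hours or more. The delay is not established for every domain, so revisit them at 24 hours and extend the wait if more dilute samples have turned.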